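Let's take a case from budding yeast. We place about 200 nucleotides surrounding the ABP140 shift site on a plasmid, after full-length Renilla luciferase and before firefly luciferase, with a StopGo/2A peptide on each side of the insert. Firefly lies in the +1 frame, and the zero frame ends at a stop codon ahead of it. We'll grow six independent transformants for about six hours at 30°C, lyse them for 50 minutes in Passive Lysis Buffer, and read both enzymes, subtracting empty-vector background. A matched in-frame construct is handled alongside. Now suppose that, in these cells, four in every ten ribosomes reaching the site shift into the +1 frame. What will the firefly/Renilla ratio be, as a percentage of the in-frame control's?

We start with what each enzyme counts. Every ribosome that reaches the insert has already made Renilla luciferase, whereas only those that continue in the +1 frame make firefly. The StopGo peptides release both enzymes from the insert-encoded sequence, so each should have the same activity per molecule in the test and control constructs. Dividing firefly by Renilla corrects for plasmid copy number, mRNA abundance and lysis yield. Even if the early stop codon makes the test mRNA less stable, both signals fall together.

We might wonder about the six ribosomes in ten that stay in the zero frame and terminate. Could they restart downstream and make firefly without shifting? To do so, they would have to remain on the message, reacquire initiator tRNA and start at an AUG in the right frame, early enough to give an active enzyme. Yeast ribosomes can reinitiate efficiently after certain very short reading frames, as in GCN4, because they still retain some initiation factors. Ours have translated more than 300 codons of Renilla, and in cells with normal ribosome recycling, reinitiation after so long a frame is rare. Even if we generously allowed one in a hundred to make active firefly, we would add only 0.6 percentage points, which is probably less than the scatter among our six transformants. We can set it aside.

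The calculation is then direct. For every 100 ribosomes reaching the site, the in-frame control makes 100 Renilla molecules and nominally 100 firefly molecules, while the test construct makes 100 and 40. Losses at the StopGo sequences, differences in brightness between the enzymes and any decay during lysis are shared by the two constructs and cancel when we compare them.

**We expect a firefly/Renilla ratio of about 40% of the in-frame control's.**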